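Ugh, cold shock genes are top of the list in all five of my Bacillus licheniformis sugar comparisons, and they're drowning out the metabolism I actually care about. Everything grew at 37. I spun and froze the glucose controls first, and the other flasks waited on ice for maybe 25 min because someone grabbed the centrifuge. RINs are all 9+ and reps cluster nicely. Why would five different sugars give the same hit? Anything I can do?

It's almost certainly the 25 minutes on ice. Your sugar cultures had time to mount a cold shock response as they cooled, and the glucose controls didn't. All five comparisons share those controls, so all five show it. RINs and clustering wouldn't flag this, because the RNA is intact and the replicates were treated alike.

Batch correction can't separate ice from sugar here, but you can compare the five iced sugars with one another, or each against the mean of the other four. The cold effect should largely cancel if they waited about equally. Against glucose, strong induction of an operon by just one sugar is still believable. Treat changes shared by all five as unresolved, since real relief from catabolite repression is mixed in. Simply deleting the cold shock genes won't fix it, as chilling also shifts metabolism.

If glucose is the comparison you need, repeat with every culture stabilised straight from the shaker, using two volumes of RNAprotect Bacteria or a fifth of a volume of cold 5% phenol in ethanol, and randomise the harvest order. A cheaper rescue is to sequence fresh glucose cultures split between immediate harvest and 25 minutes on ice. That identifies the affected genes, and you can confirm key sugar hits by RT-qPCR on fresh samples.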